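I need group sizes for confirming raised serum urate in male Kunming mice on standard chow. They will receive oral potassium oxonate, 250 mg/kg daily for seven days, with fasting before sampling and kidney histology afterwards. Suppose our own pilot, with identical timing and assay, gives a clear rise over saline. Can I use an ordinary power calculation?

Partial inhibition can leave an outcome untouched when the remaining activity suffices. Platelets with weakened myosin motors keep their shape, probably for that reason. Likewise, short oral courses of this uricase inhibitor can leave urate flat in ICR mice, and I'd then be powering for an imaginary effect.

That requires the remaining enzyme to keep urate down, however. This seven-day Kunming regimen can raise it, and although laboratories differ, a matching local pilot is exactly the check required. I'll use the pilot's variance and the smallest rise worth detecting, calculate numbers for 80% power, and proceed with inhibitor alone and the planned histology.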